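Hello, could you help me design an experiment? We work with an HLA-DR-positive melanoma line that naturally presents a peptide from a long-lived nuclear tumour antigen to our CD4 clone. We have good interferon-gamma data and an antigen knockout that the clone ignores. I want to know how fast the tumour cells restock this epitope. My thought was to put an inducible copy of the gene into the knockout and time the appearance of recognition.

Use your original line, because induction can add days while protein accumulates. Even class II epitopes can be stripped from living cells.

Wash in PBS, then give 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. Neutralise, wash and reculture. Fix samples immediately and across several days, then test them with your clone. Recovery is (stripped − knockout)/(unstripped − knockout).

This approach comes from lymphoblastoid cells, so first confirm that your melanoma cells lose recognition, survive and still present added peptide.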